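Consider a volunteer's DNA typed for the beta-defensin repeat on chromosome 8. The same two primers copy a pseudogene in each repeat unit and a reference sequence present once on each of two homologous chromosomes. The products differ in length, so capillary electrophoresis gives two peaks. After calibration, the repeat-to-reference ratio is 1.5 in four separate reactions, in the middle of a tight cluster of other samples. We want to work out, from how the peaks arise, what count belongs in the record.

Record "3 detected, 4 not excluded" until independent markers in the repeat agree. Each peak reflects only templates that amplify. If there are N repeat copies, of which d fail through primer-site variants, and both reference copies amplify, the ratio is R = (N − d)/2.

Thus R = 1.5 establishes only that N − d = 3. Three intact copies fit, as do four with one silenced, which is quite plausible in a pseudogene. Replication leaves d unchanged. Separating these cases requires other binding sites, such as those used in multiplex ligation-dependent probe amplification.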